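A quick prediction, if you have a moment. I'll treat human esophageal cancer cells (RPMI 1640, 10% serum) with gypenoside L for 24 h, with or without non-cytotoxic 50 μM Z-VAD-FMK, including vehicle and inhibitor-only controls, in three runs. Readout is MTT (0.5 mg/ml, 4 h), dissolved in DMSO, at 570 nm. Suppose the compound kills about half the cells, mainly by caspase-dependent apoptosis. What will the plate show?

The word I pause on is "non-cytotoxic", since tolerating Z-VAD-FMK doesn't prove that the caspases are blocked. Could the dose be too low? It would have to enter poorly or run out early, but 50 μM is a standard working concentration for 24 hours in serum, and the inhibitor is cell-permeable and binds irreversibly. Healthy cells generally tolerate caspase inhibition, so the lack of toxicity is no sign of failure. Added just before or with the gypenoside, it should work.

So I expect a clear rescue. With vehicle set at 100%, the inhibitor-only wells should also read about 100%, and gypenoside L alone should be visibly paler, at around 50%. The combination should be much more purple, at roughly 75–90% of control absorbance.

I wouldn't expect full recovery, because some of the death is caspase-independent, and rescued cells with damaged mitochondria or slowed growth may reduce less MTT. Still, the combination should sit well above gypenoside alone across your three runs.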